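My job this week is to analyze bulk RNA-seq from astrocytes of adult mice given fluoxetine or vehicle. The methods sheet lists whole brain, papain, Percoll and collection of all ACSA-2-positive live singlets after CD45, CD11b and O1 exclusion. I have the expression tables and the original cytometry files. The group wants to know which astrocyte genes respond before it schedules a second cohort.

Collecting all positives means the ACSA-2-intermediate population went into these tubes. I should expect astrocyte-enriched libraries containing both neuronal and endothelial RNA. It is tempting to rule out neurons because they tolerate digestion badly, but nucleus-free debris could clear every gate listed.

First I will compare log2 transcripts per million for Aldh1l1 and Aqp4, for Tubb3, Snap25 and Syt1, and for Pecam1 and Tie1. Then I will reopen the cytometry files and separate high from intermediate events, guided by their distinct forward and side scatter.

For each mouse, I need intermediate events divided by total collected events. If this ratio tracks treatment or the contaminant markers, an apparent drug effect on synaptic or vascular genes may reflect sort composition and will need independent validation. These data cannot tell me whether fragments or whole cells supplied the RNA.

The real remedy is to collect only ACSA-2-high cells in cohort two, which should leave both signals very low. Since the size of the benefit is not well established, I will request a qPCR pilot comparing both gates with unsorted suspension.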